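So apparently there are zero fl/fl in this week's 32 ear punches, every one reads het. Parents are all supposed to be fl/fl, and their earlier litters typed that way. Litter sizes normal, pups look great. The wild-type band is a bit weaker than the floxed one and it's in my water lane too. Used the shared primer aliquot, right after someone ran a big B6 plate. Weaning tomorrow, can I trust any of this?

Don't trust this run, but the pups are almost certainly all fl/fl. A wild-type band in the water lane means contamination, and two fl/fl parents can't produce hets. Even one mistyped het parent would give about half fl/fl. The shared primers, carrying product or DNA from that B6 plate, are the obvious suspect, followed by the water or master mix.

Go ahead and wean tomorrow by sex, keeping ear IDs and marking the cards as genotype pending. Just don't cull or assign anyone on these calls.

For the rerun, make a fresh primer dilution from stock and use new water, mix and filter tips, setting up with clean pipettes away from where gels are run. Wipe the bench with 10% bleach first, since ethanol won't destroy DNA. Start with six or so of the existing lysates, known fl/fl, het and wild-type controls, two water lanes and a lysis buffer blank, at your usual cycle number.

If the blanks are clean and the pups show only the floxed band, run the rest and you're done. If the water is clean but the pups still have a weak wild-type band, the lysates or lysis buffer probably caught it too, so take fresh punches and extract with new reagents. If the water is still positive, suspect the primer stock or pipettes, and reorder or borrow from another lab. Only if fresh samples read het with clean blanks would I retype the parents and check the cage records for a swapped breeder.

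Pull that shared aliquot and warn whoever else has used it, because in a het cross the same contamination would give believable wrong calls. Making your own small aliquots now will save you a repeat.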